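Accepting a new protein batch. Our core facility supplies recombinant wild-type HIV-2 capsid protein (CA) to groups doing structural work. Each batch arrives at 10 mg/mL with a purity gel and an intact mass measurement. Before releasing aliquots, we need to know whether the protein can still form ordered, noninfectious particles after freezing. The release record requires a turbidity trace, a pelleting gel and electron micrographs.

1. Test the batch in 1 M potassium glutamate, which normally produces cloudiness within minutes. Borrowing the HIV-1 sodium chloride buffer could condemn good protein, because HIV-2 CA fails to assemble even in 3 M NaCl with inositol hexakisphosphate (IP6). Sodium glutamate is acceptable, but acetate is unreliable.

2. Adjust the stocks to pH 7.0 to obtain cones and tubes. The acidic conditions used for HIV-1 cones yield mainly small spheres here, while pH 8 favors tubes.

3. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES, 2 µL of 50 mM IP6 and 1 µL of water. Include the IP6 because leaving it out gives open tubes and sheets. Add 52 µL of CA last, since assembly may begin at once. This gives 200 µM protein.

4. Hold at 37 °C for an hour, recording absorbance at 350 nm against a protein-free blank. Allow slow batches several hours. When ranking fast batches, use about 0.7 M glutamate so that rate differences become visible.

5. Place 3.5 µL of unspun sample on a grid for 90 seconds, then wash and stain with 2% uranyl acetate. Imaging is required because aggregates also scatter light and sediment.

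6. Spin the rest at 16,000 × g for ten minutes at room temperature. Wash with complete assembly buffer to preserve the particles, and run total, supernatant and pellet on a gel.

7. Classify at least 50 particles from several grid positions, disregarding small differences because deposition is patchy. If cones are scarce, concentrate the stock and approach 500 µM CA.

8. Check a trusted batch in both salts before rejecting anything. Laboratories report mixed results, the evidence covers few isolates, and the mechanism is unknown. Interface mutants and other lentiviruses need their own validation.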